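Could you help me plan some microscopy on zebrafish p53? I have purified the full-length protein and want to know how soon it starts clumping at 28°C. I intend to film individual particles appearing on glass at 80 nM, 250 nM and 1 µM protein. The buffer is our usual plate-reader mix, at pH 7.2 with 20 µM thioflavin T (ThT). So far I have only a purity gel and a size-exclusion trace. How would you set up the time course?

Your 80 nM sample would spend the whole experiment in a 250-fold excess of ThT. Dye that is present during assembly can alter it, possibly by binding the assembling species. As little as 10 µM can inhibit aggregation of dilute full-length p53, so your mix could make the protein look more stable than it is. At 1 µM, ThT can reveal single particles without significant interference. That guidance rests on one protein at 37°C, so confirm it for your fish version.

1. Filter the ThT stock, measure its concentration by absorbance, and plan on 1 µM for all three protein concentrations.

2. Take the most dilute sample that aggregates measurably and incubate it with 0, 0.5, 1, 5 and 10 µM dye. At the end, bring every reaction to 10 µM, keeping final volumes equal. Otherwise, brighter staining could conceal a loss of aggregates.

3. Compare particle counts, areas and intensities. Adopt the lowest dye level that you can follow live and that matches the reaction grown without dye.

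4. If particles are faint, average about 50 frames of 50 ms and locate them with a bandpass filter before considering more ThT. Score each by summing (I − B)/B over its pixels, where I is pixel intensity and B is background.

5. Grow the aggregates in a sealed, humidified glass-bottomed chamber, since they transfer poorly. Keep 30 µL droplets clear of the walls and return to the same fields.

6. Let a pilot run for up to 72 hours before fixing the schedule. Your lowest concentration may need a day or more.

7. If you want aggregate mass, measure the protein still in solution and subtract it from the starting concentration. Particles appearing below the solubility limit may be soluble oligomers, so keep them out of fits to mature aggregates.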